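In fruit flies injected with a highly lethal bacterium, a mutant can kill like wild type at about 30 colony-forming units (CFU) per fly, yet kill later and less often than wild type at about 10 CFU. The usual approach is to compare strains at one fully lethal dose and call the gene dispensable if the survival curves overlap. That risks dismissing a gene that contributes to virulence.

**Can I trust a negative result if the assay detects another mutant?**

Not on that basis. A dose that kills every wild-type-infected fly can reveal delayed killing by one mutant while missing another that differs only at a lower dose.

**Why does the dose matter?**

One possibility is that the higher dose saturates the assay and hides a mild defect, but this is unproven. Alternatively, the mutant inoculum could contain fewer viable cells, a shortfall that would matter more at the lower dose.

**What should I do by default?**

Compare the strains just below the fully lethal dose as well, with matched viable counts. Where about 30 CFU of wild type kills every fly within three days, add a comparison at about 10 CFU, where wild type leaves roughly one in twenty alive near day four. This costs longer follow-up and a proportionally noisier inoculum. A workable design is to use over 50 flies per group, include a buffer control, count survivors every 2–6 hours for about four days, and compare curves by log-rank test.

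**How do I check a difference seen only at the lower dose?**

Repeat the comparison, injecting both strains on the same day and plating each inoculum to confirm that viable counts match. If the difference persists at matched counts, report low-dose attenuation, and complement the mutation before attributing it to the gene. If it disappears, do not call the mutant attenuated.

**Does this apply to my system?**

It holds for at least one mutant of one Providencia alcalifaciens strain injected into adult male Drosophila melanogaster at 25°C. It is unproven elsewhere, so find your own dose by lowering it until a few wild-type-infected animals survive. If the curves still overlap there, report no difference detected over that range. If wild type still kills every animal, lower the dose again before judging the gene.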